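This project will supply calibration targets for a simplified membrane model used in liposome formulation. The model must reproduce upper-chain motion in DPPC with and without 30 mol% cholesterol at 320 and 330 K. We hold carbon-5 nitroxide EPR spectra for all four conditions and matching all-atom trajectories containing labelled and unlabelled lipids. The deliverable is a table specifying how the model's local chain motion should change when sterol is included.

An orientational correlation curve carries two separate pieces of information: its plateau measures confinement, and its decay measures how quickly the allowed orientations are explored. Cholesterol can change one without the other, and can affect a label differently from its host. In simulated fluid DPPC, the working expectation is much higher upper-chain order at nearly constant effective time, while the nitroxide slows roughly twofold.

We will therefore fit both targets from unlabelled lipids. Applying the probe's slowdown would make the model too sluggish. Deriving time from order through a cone model with fixed diffusion would make it too fast, because slower diffusion can offset the narrower range.

1. We will define the host axis as the unit cross product of the two C–H bonds at sn-2 carbon 5, and the probe axis as that of the two N–C bonds. A single C–H bond will not be substituted, since it can show a speed-up that the segment axis lacks.
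2. We will calculate C(t) = ⟨P2(u(0)·u(t))⟩, with P2(x) = (3x² − 1)/2, over all molecules and time origins.
3. We will fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², extending any run whose curve has not reached its plateau.
4. We will tabulate S and τeff = wτ1 + (1 − w)τ2 for both species in each condition. The host entries become the targets. No probe-to-host time factor will be shared between compositions.
5. We will predict EPR spectra from the trajectories, adding probes until the line shape stabilises, and compare them with experiment. This validates only the probe.

The expectation rests on one lipid, force field and sterol fraction, excludes the gel phase, and has mixed support from other groups. Anyone adopting the targets should first check the host dynamics against NMR relaxation.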